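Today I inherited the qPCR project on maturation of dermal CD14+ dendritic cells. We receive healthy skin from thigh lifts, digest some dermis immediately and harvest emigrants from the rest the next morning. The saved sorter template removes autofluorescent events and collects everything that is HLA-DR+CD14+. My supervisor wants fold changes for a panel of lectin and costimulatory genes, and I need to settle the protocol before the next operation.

A fold change will only reflect maturation if I start and finish with the same subset. This template does not ensure that. Even without autofluorescent cells, the digest contributes CD1c− macrophages as well as CD1c+ dendritic cells. The macrophages have little CCR7 and remain in the dermis, so the next morning's harvest is essentially CD1c+.

If macrophages supply a fraction f of the digest's RNA, a constant dendritic-specific transcript will seem to rise by about 1/(1−f). At one half, I would report a doubling that never happened. Macrophage lectins would falsely seem to drop.

I will therefore collect CD14+CD1c+ cells on both days. Discarding CD1c+ events as cDC2 would throw away my target, since the cDC2 are the CD14− ones. Each day needs its own fluorescence-minus-one control, because CD1c dims a little in culture. I will keep the fresh CD1c− fraction as a contamination reference.

Not every group finds this division, so I will look for retained CD1c− cells in the leftover dermis and check that sorted ones stay negative after 24 hours.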